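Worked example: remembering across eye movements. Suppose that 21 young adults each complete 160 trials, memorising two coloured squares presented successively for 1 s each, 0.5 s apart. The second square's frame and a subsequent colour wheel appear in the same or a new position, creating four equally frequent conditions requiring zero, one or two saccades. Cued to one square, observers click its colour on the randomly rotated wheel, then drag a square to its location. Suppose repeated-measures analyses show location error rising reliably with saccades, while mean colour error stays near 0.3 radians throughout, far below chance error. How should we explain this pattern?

A colour wheel measures memory continuously. Each click gives an angular distance from the true colour, so both blurred memories and outright guesses raise the mean error. Rotating the wheel prevents observers from remembering a screen position in place of a colour.

Could the wheel nevertheless be missing a modest loss? Random guessing would give about 1.57 radians, so an error of 0.3 leaves ample room to worsen. If saccades erased colour on just 5% of trials, the mean would rise by about 0.06 radians. With 40 trials per condition from each of 21 observers, and a trial-to-trial spread of roughly 0.3 radians, the standard error of a difference between conditions is roughly 0.015 to 0.02. Even that small loss should therefore show.

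The pattern indicates that saccades disrupt location memory while leaving colour largely intact. Every eye movement shifts the scene on the retina, so remembered positions must be updated, and each imperfect update adds error. A remembered colour needs no such recalculation when gaze moves.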